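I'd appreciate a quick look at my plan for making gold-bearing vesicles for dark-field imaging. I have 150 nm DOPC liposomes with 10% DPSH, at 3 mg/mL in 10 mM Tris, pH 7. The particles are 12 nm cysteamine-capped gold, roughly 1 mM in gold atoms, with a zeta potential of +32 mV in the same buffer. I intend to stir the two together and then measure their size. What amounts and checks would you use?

Go ahead and mix them directly. DPSH vesicles cause trouble with citrate gold in low salt, where both surfaces are negative and seldom touch. Your particles are positive, so the anionic membrane will attract them as it is.

Begin by adding 100 µL of liposomes to 220 µL of stirring colloid, and leave it stirring for two hours at room temperature. Set up a few ratios on either side, since the best loading depends on the coating and oppositely charged particles can bridge vesicles. Choose the most heavily loaded sample that remains dispersed.

Run light scattering on that sample, the bare liposomes and the gold alone. Attachment should increase the vesicles' Z-average by something like two particle diameters, while polydispersity stays at about 0.2 or less. There should be no separate population of small particles or large clumps. Those signs together justify moving on to imaging, though they do not show full coverage.

Charge alone may hold your gold in place, so compare similarly charged vesicles lacking thiols before describing the attachment as covalent.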